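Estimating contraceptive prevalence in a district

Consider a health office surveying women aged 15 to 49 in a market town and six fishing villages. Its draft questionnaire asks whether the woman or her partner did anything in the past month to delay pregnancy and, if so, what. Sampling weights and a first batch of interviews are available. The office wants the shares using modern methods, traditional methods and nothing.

An open question measures what women volunteer, and even clinic methods go unmentioned. Naming each method can raise modern prevalence by a few percentage points to ten or more. In some places, reported implant and injectable use doubles.

After the open question, describe every method not volunteered and ask about the same month. Include women who denied use and those who already named something. Store the two sets of answers separately.

Define the categories in advance, for example treating only withdrawal and periodic abstinence as traditional. Calculate weighted shares using only modern methods (M), only traditional methods (T) and both (C), before and after prompting.

The modern gain is ΔM + ΔC. Under most-effective-method coding, the traditional gain is ΔT, and the modern gain should usually exceed it. When every method counts, the traditional gain is ΔT + ΔC, which the modern gain can still rival. Report both versions.

Results differ between research groups, and prompted answers may include overreporting. Pilot in both town and villages, and check large implant or injectable gains against insertion or injection dates.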